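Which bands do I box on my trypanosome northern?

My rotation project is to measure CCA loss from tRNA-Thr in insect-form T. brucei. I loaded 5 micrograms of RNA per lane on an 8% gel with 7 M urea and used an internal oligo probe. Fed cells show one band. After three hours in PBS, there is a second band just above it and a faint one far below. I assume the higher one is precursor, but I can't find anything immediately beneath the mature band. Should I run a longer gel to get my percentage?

Best answer: The band you are calling precursor is probably the one you want. In starved T. brucei, tRNA-Thr without CCA migrates just above intact tRNA on this gel, even though it is three nucleotides shorter. Nobody has established why, although folding that survives the urea could explain it. Searching lower on a longer gel is unlikely to help. Identify the bands by their ends instead.

1. Do the direct test, which matters most. Deacylate an aliquot, for example in 100 mM Tris-HCl at pH 9 for 30 minutes at 37 °C, and recover the RNA. Ligate a 5′-phosphorylated adapter using a splint that needs the whole CCA. Blot this beside a no-ligase control. The lower member of the pair should shift to a larger product while the upper stays put. Include fed RNA to show that ligation is efficient.
2. Load fed, starved and refed samples together. The upper band should appear with starvation and disappear quickly once medium is restored.
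3. Sequence the tRNA and count complete, partial and missing tails. CCA is not encoded in the genome, so make sure your aligner does not discard it. Tailless reads should rise with the upper band, but library bias means the percentages need not match.
4. Rule out the other explanations. A band due to charging should collapse after the alkaline treatment, and a precursor should bind a leader or trailer probe.
5. For extra support, run matched transcripts with and without CCA. They are more informative than a ladder, though they lack native modifications.

When the end test, reads and time course agree, box the two close bands in the unligated lane and subtract background. Your percentage is 100 × upper/(upper + lower). Leave out the faint band far below, which is probably the 3′ half of about 37 nucleotides. If you switch tRNA or gel recipe, establish the order again.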